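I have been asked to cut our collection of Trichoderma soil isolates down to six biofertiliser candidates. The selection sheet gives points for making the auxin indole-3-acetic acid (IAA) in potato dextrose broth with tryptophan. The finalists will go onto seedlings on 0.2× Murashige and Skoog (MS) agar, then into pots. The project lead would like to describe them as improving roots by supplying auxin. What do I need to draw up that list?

The sheet rewards what a fungus can do in rich broth. Some Trichoderma strains make IAA there but none detectable in liquid 0.2× MS, even when fed tryptophan, and they still stimulate Arabidopsis lateral roots on the agar version. I could pick a good isolate and advertise the wrong reason. Screening in MS alone would overlook producers.

So each isolate gets four cultures: both media, with and without 10 mM tryptophan. I'll run ethyl acetate extracts on thin-layer plates and look for a spot that matches the IAA standard in position and colour and depends on tryptophan. I'll also test the extracts on DR5::GUS auxin reporter seedlings. A blank counts only if I can recover IAA spiked into MS.

Even an active MS extract can come from a strain that leaves root architecture unchanged, so the seedling test has to move ahead of the cut. I'll choose the six on root response, and keep auxin out of their description until we have measured IAA in the actual co-cultures by mass spectrometry.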